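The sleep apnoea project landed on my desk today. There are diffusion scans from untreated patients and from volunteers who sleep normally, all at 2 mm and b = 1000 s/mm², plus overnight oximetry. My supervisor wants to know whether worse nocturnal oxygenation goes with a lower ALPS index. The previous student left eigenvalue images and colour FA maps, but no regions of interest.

First I must black out every colour FA voxel where λ2/λ3, the middle eigenvalue over the smallest, exceeds about 1.8. Otherwise I cannot see where a minority of left–right axons is boosting Dxx, which supplies the index's numerator. Such voxels still look blue or green, their FA is unremarkable, and their principal eigenvector points the expected way. I could end up correlating oxygenation with wiring.

The cutoff has thin support, so I'll try it on a few scans and lock it once known crossings go dark and coherent tracts survive. Then, with the oximetry hidden, I'll pick a slice through the ventricle bodies and put a 2 × 2 voxel box in each blue and green band on both sides. Any box containing black voxels or a lesion gets moved.

I'll also report a separate placement on the untouched map. If the oxygenation relationship fades with masking, anatomy may explain some of it. That wouldn't be proof, because the ratio resembles ALPS and masking lowers the index partly by construction.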